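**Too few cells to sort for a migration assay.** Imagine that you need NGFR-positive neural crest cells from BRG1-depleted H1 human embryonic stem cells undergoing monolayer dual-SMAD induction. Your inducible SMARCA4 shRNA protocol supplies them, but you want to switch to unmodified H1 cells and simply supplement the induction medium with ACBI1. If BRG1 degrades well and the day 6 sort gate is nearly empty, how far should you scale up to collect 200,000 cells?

Change the dosing before adding plates. ACBI1 introduced with induction medium clears BRG1 but does not generate crest, which requires depletion over an early period spanning induction's onset.

Treat the undifferentiated cells with 0.5 µM ACBI1 for their final 24 hours in TeSR-E8, then include it at plating and in each daily feed. This gives a phenotype similar, though not identical, to knockdown, with roughly 10% crest by day 6. On that schedule, budget about two million harvested cells, plus enough to cover sorting losses.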